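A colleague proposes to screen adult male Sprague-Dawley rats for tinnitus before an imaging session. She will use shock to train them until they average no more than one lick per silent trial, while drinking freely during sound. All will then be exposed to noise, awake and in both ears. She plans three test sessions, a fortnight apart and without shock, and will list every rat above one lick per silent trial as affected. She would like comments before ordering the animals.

Silent-trial counts reflect both what a rat hears and how well it still withholds licking. In shock-free sessions a week or more apart, even shams exceed the baseline cutoff, so this plan would give false positives. That finding rests on few animals, and either absent shock or absent practice could explain it.

The essential change is to order shams, train them identically and test them on the same dates under the same conditions. A few spaced, shock-free sessions are workable, since exposed rats as a group still lick more than shams. If her shams exceed one lick per silent trial, she must judge individuals against the time-matched sham range.

Simply adding shock to fortnightly sessions is not an established fix. If she can test daily, she should retain the mild training shock on at most half of silent licks, up to ten per session, and classify in weeks five to seven. Many exposed rats stay positive under that schedule while shams stay suppressed.

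I recommend approval once matched shams are included and determine which threshold applies.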